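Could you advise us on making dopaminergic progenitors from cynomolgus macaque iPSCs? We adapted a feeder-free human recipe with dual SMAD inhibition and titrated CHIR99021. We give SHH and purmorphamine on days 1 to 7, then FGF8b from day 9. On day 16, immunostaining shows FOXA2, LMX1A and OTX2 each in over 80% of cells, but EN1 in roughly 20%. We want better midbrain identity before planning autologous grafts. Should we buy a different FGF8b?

I would first test keeping purmorphamine in the medium. In human cultures, your three abundant markers appear before midbrain identity is complete. Continuing the agonist beyond that point can raise the EN1-positive fraction considerably while their percentages stay level, whereas changing FGF8 alone may achieve little. The evidence is limited and comes from human cells, so you will need to establish whether macaque cells respond alike.

1. Start sister cultures in Neurobasal with B27, 100 nM LDN193189 and 10 µM SB431542, removing SB431542 on day 5. Keep your titrated CHIR dose if it lowers OTX2 transcripts modestly without inducing GBX2.
2. Add 2 µM purmorphamine and 100 ng/mL SHH on day 1. Do not lengthen exposure by starting on day 0, which can reduce LMX1A or make batches less consistent.
3. Withdraw purmorphamine on day 7 in one arm, and continue it until harvest in the other. This is the contrast that matters most. Stop SHH on day 7 in both. If you have spare wells, add a third arm that continues both factors.
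4. Give every arm 100 ng/mL of your present FGF8b from day 9, and fix them all on day 16. EN1 can rise with time, so unequal harvest days would mislead you.
5. Using antibodies validated on macaque material, count EN1/LMX1A double-positive cells and divide by all nuclei. Do not substitute qPCR, because transcripts can increase without more cells becoming positive.
6. Perform at least three separate differentiations. Keep the schedule that repeatedly gives the highest fraction without sacrificing FOXA2 or OTX2.
7. Confirm OTX2 in the EN1-positive cells and low GBX2 and KROX20, since anterior hindbrain expresses EN1 too.
8. Afterward, separately optimize harvest day and a CHIR increase to 7 µM from day 11. Human timings may need adjusting for macaques.

Before transplanting, check that matured TH-positive neurons still express EN1 and FOXA2. Longer exposure has not itself been shown to improve grafts, so that outcome will need its own assessment.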